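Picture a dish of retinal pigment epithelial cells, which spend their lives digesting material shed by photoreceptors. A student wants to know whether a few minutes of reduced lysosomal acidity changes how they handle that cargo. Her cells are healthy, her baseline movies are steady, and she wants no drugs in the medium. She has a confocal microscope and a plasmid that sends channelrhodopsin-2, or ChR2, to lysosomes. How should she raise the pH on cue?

Most of you will say that ChR2 conducts protons, so opening it lets the acid out. But her lysosomes have a working proton pump, the V-ATPase. With that pump running, ChR2 can make the lumen more acidic within a couple of minutes. The expected alkalinisation appears when the pump is blocked. Perhaps escaping cations relieve the voltage that the pump works against, although that is unproven. Remember that permeability does not predict the net effect.

So here is what she should do. First, she expresses the chloride pump NpHR3.0, targeted to lysosomes and tagged with mCherry, alongside lysosomal pHluorin.

Second, she records a baseline with dim 488 nm light and then stimulates at 594 nm. Rising pH should brighten pHluorin over one to three minutes.

Third, she subtracts background and divides each value by the prestimulation value, giving F/F0. That is a relative signal, so pH units require calibration.

Fourth, she finds the lowest laser power that gives a clear response while identically lit cells carrying only the tag and reporter stay flat. Plasma-membrane and nonconducting opsins test whether location and ion flow matter, though they cannot separate pH from voltage or other ions.

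Fifth, she confirms the direction before looking at cargo. These directions are known from HEK293T cells, and hers could differ. If she is surprised, she repeats with bafilomycin A1, and a reversal implicates the pump. As a slower check, DQ-BSA degradation should fall.

What about the plasmid she already owns? It may serve as her acidifying comparison. For that, she loads pHrodo Red dextran at 10 µg/ml for six hours, chases for one, and stimulates at 488 nm. She changes reporter because imaging pHluorin would open the channel. Be careful when you read that trace, because a brighter pHrodo signal means a lower pH.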